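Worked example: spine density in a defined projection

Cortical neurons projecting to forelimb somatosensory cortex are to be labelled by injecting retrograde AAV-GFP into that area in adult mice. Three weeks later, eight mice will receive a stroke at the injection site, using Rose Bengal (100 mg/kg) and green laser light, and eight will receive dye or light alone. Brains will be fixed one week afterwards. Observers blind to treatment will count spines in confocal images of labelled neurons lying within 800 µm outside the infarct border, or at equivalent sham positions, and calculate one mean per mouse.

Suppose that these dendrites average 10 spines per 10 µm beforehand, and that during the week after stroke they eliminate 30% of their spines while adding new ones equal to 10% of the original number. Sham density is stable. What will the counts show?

Your fixed images capture the balance of loss and gain. Each 10 µm starts with 10 spines, loses 3 and gains 1, leaving 8.

One concern is that labelled neurons might die after losing their target, leaving you to count unusually resilient survivors. To erase the deficit, death would have to be extensive and strongly concentrated among cells losing the most spines. For illustration, even if a tenth of the neurons lost half their spines and then vanished, the survivors would average about 8.3. Photothrombotic lesions have fairly sharp borders, and cortical neurons outside them generally retain collaterals that support survival, so large selective loss within a week is unlikely.

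Swelling or contraction near the infarct could also change the length over which you count. Hiding the effect would require dendrites to shorten by about 20%, which is implausible across an 800 µm band once the acute oedema has largely subsided.

You should see about 8 spines per 10 µm after stroke against 10 in shams, a 20% reduction. The counts will show only this net change, so separating the 30% elimination from the 10% addition would require repeated imaging of the same dendrites in living mice.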